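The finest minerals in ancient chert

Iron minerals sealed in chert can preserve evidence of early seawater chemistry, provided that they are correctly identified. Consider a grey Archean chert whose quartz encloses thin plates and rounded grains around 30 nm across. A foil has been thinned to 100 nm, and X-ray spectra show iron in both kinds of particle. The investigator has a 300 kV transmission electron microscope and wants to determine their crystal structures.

At 200–300 kV, quartz loses its crystallinity faster than the greenalite or siderite it encloses. The best patterns are therefore obtained after deliberately damaging the host.

Keeping the dose low leaves a particle like this competing with about a hundred times its volume of quartz in a 200 nm selected area. A nanobeam still passes through the quartz above and below it. Nor is deleting the host's spots enough, because successive diffraction in the two crystals creates additional spots at sums and differences of their reciprocal lattice vectors.

Begin with whatever needs pristine material. Calibrate on the 4.26 and 3.34 Å reflections of quartz elsewhere, image the textures, and measure iron valence, if required, with a defocused probe. Then record the target's initial pattern.

Next, illuminate the particle and all the quartz in the selected area at normal imaging intensity, checking diffraction periodically. Condense slowly if nothing happens, but avoid full focus, which can damage greenalite. Stop when sharp particle spots remain and the quartz gives only a diffuse halo near 4 Å. Note flux multiplied by time to guide later exposures.

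Compare this pattern with the first before tilting. Mineral spots should be unmoved, while new reflections, such as magnetite's at 2.97 and 2.53 Å, warn of decomposition. Now orient the particle and record, irradiating any crystalline quartz brought in and blanking the beam when idle. View plates edge-on, with camera length and beamstop set to resolve 0.43 nm⁻¹.

Index spacings and angles on several particles. Siderite yields 3.59, 2.79, 2.35 and 1.73 Å. Greenalite needs its roughly 23 Å superlattice together with the less distinctive 7.2 Å basal spacing. Check composition by X-ray spectroscopy, taking silicon ratios only from grains spanning the foil.

This procedure rests on experience rather than measured thresholds, so test a dispensable particle. Should it fade as quickly as quartz, use low-dose nanobeam diffraction on foil-spanning grains.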